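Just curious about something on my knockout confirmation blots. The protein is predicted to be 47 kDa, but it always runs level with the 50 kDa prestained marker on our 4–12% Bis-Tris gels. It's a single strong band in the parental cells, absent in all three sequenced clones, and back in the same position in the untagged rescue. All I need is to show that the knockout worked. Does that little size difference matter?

No, it doesn't matter. A band that is present in the parental cells, absent from three sequenced clones and restored at the same position by an untagged rescue is about as convincing as knockout validation gets.

A 47 kDa protein running at 50 kDa is well within the normal accuracy of SDS-PAGE. Migration depends on amino acid composition and SDS binding as well as mass, and prestained markers are only approximate because the attached dye alters their mobility differently in different buffer systems.

For the figure, show the parental cells, three clones and rescue on one blot with a loading control, and mark the ladder positions as they ran. In the legend, you can say that the protein "migrates at approximately 50 kDa (predicted mass 47 kDa)." No further experiment is needed to explain the size.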